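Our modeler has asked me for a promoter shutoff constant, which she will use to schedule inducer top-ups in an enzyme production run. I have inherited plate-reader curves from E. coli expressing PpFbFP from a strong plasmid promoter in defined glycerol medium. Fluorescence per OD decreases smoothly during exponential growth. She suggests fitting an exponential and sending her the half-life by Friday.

That fit would be easy, but I could be handing her a property of PpFbFP. Under strong expression on minimal glycerol, its signal per biomass can sink with no change in the promoter. Some protein is degraded, and new protein may lack flavin, though that is unproven. We could end up scheduling top-ups for a shutoff that never happens.

So the constant has to wait for matched YFP and iLOV constructs, grown with good aeration in our medium at our inducer levels. For each culture, I'll subtract the fluorescence/OD of nonexpressing cells to get c. Where ln(OD) is straight, I'll fit its slope μ and the slope s of ln(c). Net production is c(μ + s). Each strain needs its own μ, since PpFbFP can slow growth considerably.

If YFP holds level, I'll recommend constant promoter activity over that window. If it also declines, I'll estimate the change from its production rate. I'll use iLOV for later runs if it agrees. One doubling won't justify extrapolating across a production run, so we also need a longer time course.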